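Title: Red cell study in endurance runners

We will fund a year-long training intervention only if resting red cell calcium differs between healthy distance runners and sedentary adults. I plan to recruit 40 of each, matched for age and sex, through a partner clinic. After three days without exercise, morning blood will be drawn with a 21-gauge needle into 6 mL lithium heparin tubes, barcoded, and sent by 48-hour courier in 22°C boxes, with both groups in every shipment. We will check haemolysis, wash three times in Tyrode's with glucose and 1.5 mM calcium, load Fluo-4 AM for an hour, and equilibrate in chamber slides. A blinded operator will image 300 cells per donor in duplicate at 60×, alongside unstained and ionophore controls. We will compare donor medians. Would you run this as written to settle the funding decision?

Fluo-4 brightness reflects free calcium at the moment of imaging, together with dye loading and quenching by haemoglobin. Unstained cells account for autofluorescence, and ionophore controls should expose gross differences in dye response. Three days without exercise limits acute training effects, a 21-gauge needle is unlikely to cause much shear damage, and heparin avoids stripping calcium from the plasma. None of these steps needs changing.

The journey is more troubling. Red cells keep internal calcium over ten thousand times below the plasma level using a pump fuelled by glycolysis, and heparin tubes supply no extra nutrient. At a rough consumption of 0.3 mM per hour, the initial 5 mM glucose would be gone within the first day at 22°C. The cells would then spend another day in acidifying, calcium-rich plasma with falling ATP, favouring calcium entry, potassium loss and shrinkage. Results differ between laboratories, however, on whether such storage raises red cell calcium. Washing in glucose may restore some pumping, but cannot be assumed to restore the circulating state. A haemolysis check offers little reassurance, because these changes precede rupture.

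Putting both groups in every shipment equalises the exposure without preserving the original difference. Storage could push both to a similar level and conceal a real effect. Alternatively, runners often have younger red cells, which may withstand starvation better, so the groups could differ on arrival even if their calcium was identical at collection. The unstained and ionophore controls could look acceptable in either case, and the funding decision could be wrong in either direction.

The study should not be run as written, because there is a high risk that it would measure tolerance of storage instead of resting calcium. The one change is to remove the 48-hour delay, bringing donors to the imaging laboratory or imaging at the clinic, so that washing and loading begin within a consistent window of roughly two to four hours. Metabolic depletion during shipping is very likely, although the direction of the resulting bias is uncertain.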